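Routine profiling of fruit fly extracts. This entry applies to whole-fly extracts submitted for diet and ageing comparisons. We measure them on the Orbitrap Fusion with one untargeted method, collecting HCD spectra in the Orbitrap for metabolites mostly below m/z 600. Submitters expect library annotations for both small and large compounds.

Each spectrum arises from fragments transferred together into the Orbitrap, and on the Fusion those above roughly five times the first mass register poorly.

1. Set the first mass near m/z 85, because this reaches about 425. The Q Exactive setting of 50 degrades spectra for precursors above about 250.

2. Acquire precursors below 250 separately from 50 when needed, because the main scan omits their smallest fragments.

3. Verify the benefit, because findings vary between laboratories. Run a heavy standard at both starts, otherwise identically, and look for stronger heavy fragments at 85.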